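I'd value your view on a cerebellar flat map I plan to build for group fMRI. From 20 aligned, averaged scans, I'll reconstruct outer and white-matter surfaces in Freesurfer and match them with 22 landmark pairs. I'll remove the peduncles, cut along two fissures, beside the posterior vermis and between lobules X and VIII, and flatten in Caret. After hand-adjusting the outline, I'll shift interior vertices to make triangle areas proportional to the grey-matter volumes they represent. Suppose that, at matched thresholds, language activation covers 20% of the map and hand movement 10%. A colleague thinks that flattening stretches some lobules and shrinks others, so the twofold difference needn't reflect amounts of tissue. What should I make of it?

On its face, the map says that language activates about twice as much cerebellar grey matter as hand movement. Your colleague is right that flattening stretches some regions and shrinks others, and that would undermine the comparison if you stopped at the Caret output. However, your last step makes each triangle's area proportional to the grey-matter volume it represents, and it comes after both the flattening and the hand adjustment. Shapes and distances remain distorted, but your percentages depend only on area. Residual mismatch would have to be large and systematically favour the language regions to create a twofold gap. The reading holds: at those thresholds, language engages about twice the tissue.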